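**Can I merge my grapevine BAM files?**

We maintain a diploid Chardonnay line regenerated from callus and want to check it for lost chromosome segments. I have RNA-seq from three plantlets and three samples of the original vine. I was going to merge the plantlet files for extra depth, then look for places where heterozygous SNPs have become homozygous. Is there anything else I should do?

**Best answer:** Vines from one culture can be chimeric or carry different deletions. Merging lets intact plantlets supply the missing alleles, while keeping only shared calls can discard even the line's most widespread deletion. Save that agreement filter for point markers.

Plot each plantlet separately at sites heterozygous in all the original vine's samples. Keep stretches where neighboring genes lose alleles, even partly or in just one plantlet. Then genotype those stretches in DNA from dozens of plants and several tissues, including the original vine, and confirm copy number by digital PCR.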